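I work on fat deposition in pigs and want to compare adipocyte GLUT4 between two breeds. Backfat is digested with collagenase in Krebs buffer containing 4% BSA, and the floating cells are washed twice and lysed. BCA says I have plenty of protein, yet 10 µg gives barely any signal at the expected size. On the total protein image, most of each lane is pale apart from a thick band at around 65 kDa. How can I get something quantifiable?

Most people would load more lysate or add a few washes. However, your thick band is very likely BSA, so a bigger load brings more albumin with it, and three further washes can still leave enough to matter. Your buffer contains 40 µg of it per microliter, whereas fat cells supply very little protein. BCA and the stain count both, which makes GLUT4 per total protein too low. Albumin can also pick up antibody and create a convincing band just above your target.

Drop BSA from the whole preparation, starting with the digest. Shake minced backfat in albumin-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C, strain through 250 µm nylon, and wash three times in DPBS with 5 mM glucose and 50 µg/mL gentamicin. Then lyse and try 10 µg again.

There is little evidence on yield, so run one piece of backfat with and without BSA, compare cell recovery and blot both for albumin. Cells intended for culture or glucose uptake would need their own validation.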